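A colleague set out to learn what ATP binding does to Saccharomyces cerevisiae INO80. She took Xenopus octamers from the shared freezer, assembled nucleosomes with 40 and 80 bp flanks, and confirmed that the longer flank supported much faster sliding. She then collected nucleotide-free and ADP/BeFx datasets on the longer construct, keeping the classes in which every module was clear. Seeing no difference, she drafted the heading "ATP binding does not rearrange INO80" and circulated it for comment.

Review: The heading goes beyond the data, because a yeast enzyme was examined only on frog histones. INO80 moves yeast nucleosomes some forty to fifty times faster, and on them the analog does alter its structure. Frog histones probably favor a resting conformation. The flank control offers no reassurance, since going from 80 to 40 bp costs about a hundredfold on either substrate. I recommend the following.

First, and above all, remake the nucleosomes with yeast H2A, H2B and H3. Yeast H4 is difficult to obtain in bulk, and the Xenopus protein is a validated replacement that keeps rates within twofold.

Second, compare old and new substrates on the same DNA before booking the microscope. Use 40 nM INO80 with 10 nM nucleosomes for saturating, single-turnover conditions. Fit the fraction remodeled over time to y = p + (y0 − p)exp(−kt), where y0 is the initial fraction, p the plateau and k the rate constant.

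Third, make sure the time points catch the rise. At 30°C, long-flanked yeast nucleosomes are nearly finished in 15 seconds. Cool both reactions to 10°C, or drop ATP from 1 mM to about 80 µM in both.

Fourth, if the rates differ, exchange H2A–H2B and H3 separately and see whether their effects multiply to the total. Expect roughly sevenfold from each, which is why a partial replacement will not do.

Fifth, repeat both structures on the matched substrate. Pool the datasets, classify them, and trace each particle to its condition. Compare nucleotide occupancy, ATPase lobe closure, DNA unwrapping and Arp8 module density. Keep otherwise good particles with a missing module, because selecting only complete complexes may discard the activated state. Weak density with an analog only suggests mobility and does not prove that mobility speeds sliding.

For now, the heading should read "No rearrangement was detected on Xenopus nucleosomes." Her flank-length result still stands.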